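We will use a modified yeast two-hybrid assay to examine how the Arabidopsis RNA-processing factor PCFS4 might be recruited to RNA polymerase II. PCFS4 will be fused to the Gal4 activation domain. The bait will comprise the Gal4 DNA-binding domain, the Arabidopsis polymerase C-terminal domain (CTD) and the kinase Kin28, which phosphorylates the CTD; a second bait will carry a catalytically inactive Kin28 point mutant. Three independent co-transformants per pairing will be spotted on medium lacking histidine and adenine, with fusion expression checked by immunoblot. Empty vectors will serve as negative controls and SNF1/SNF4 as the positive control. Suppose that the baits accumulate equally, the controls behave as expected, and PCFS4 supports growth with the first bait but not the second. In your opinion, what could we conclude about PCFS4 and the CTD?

Let's start with what this assay needs. Kin28 normally phosphorylates the yeast CTD, so we are relying on the plant tail being a similar substrate. The Arabidopsis CTD contains many of the same YSPTSPS repeats, and Kin28 is working in its own host with its usual partners, so that is reasonable. We also need the phosphorylated bait not to activate the reporters by itself, which its pairing with empty prey vector establishes.

Could PCFS4 be binding Kin28 instead? We have essentially the same kinase surface in both baits, at equal abundance, yet only one supports growth. The point mutation would have to destroy a binding site, or PCFS4 would have to recognise only the active kinase. That is possible, but PCFS4 is a Pcf11 relative with a CTD-interacting domain, making the phosphorylated tail a much likelier target. A bait carrying Kin28 without the CTD would settle the point if needed.

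We should also remember that yeast has its own CTD kinases and RNA-processing factors. Any background phosphorylation is evidently insufficient to give growth with the inactive bait, so it does not undermine the comparison. A yeast protein could bridge the interaction, although that domain makes direct contact the simpler reading.

We can conclude that PCFS4 associates with the Arabidopsis CTD in a phosphorylation-dependent manner in this assay, supporting recruitment to polymerase II through its phosphorylated tail. Kin28 chiefly targets serine 5, but identifying the recognised mark and proving direct binding would take purified protein and defined phosphopeptides, and recruitment in plants remains to be shown.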